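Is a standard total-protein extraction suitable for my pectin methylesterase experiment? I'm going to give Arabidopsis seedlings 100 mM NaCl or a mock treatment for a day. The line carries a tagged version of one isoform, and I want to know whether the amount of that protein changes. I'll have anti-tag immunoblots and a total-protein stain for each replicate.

Yes. Extracts can mislead when you want to know how active this enzyme is in a salt-treated plant, because salt in the assay itself raises measured activity, and matching extracts can accompany altered wall pectin signals. You are measuring how much tagged protein is present, and antibody binding on your blot doesn't depend on catalysis. Extract both groups identically, load equal protein, keep the bands within the linear detection range and normalise to your stain. Compare the biological replicates as usual and report the result as abundance of that isoform.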